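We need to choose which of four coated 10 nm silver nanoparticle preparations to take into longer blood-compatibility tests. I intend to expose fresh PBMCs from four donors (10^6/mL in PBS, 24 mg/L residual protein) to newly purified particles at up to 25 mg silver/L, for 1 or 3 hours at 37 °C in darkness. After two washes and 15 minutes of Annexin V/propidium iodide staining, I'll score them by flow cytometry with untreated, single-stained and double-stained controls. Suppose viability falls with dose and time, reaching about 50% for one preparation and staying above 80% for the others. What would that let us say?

Annexin V marks cells that expose phosphatidylserine, and propidium iodide enters those with damaged membranes, so the double-negative fraction measures cells that are still intact. Silver nanoparticles injure cells through surface contact, uptake and released silver ions, and the coating influences all three. With the same nominal size and silver dose, your comparison is a reasonable test of the preparations. Fresh purification also limits dissolved silver and free coating agent carried over from storage.

The main thing to weigh is the medium. At 24 mg/L, you have roughly three thousand times less protein than plasma, where proteins coat the particles and bind silver ions, usually softening acute toxicity. That would matter if you wanted a safe concentration in blood. For an initial screen, it makes the conditions fairly demanding, all four preparations face them equally, and behaviour in blood is what your next tests will address. Three hours in PBS should leave fresh PBMCs largely viable, and the untreated controls will show that baseline.

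You could therefore say that the preparations cause dose- and time-dependent loss of PBMC viability under these conditions, and that one is clearly more acutely cytotoxic than the other three. A gap of 30 percentage points or more is well beyond ordinary staining variation, and is convincing if it holds within each donor. Report it against each donor's time-matched untreated cells, treating the four donors as your replicates. For the worst preparation, the dose giving about 50% viability is a rough half-lethal concentration for that exposure time in PBS. For the others, that concentration lies above the range tested.

I would drop the preparation that reaches 50% and take the other three forward. If you can only take one, choose the one with the highest viability across donors at 25 mg/L and three hours, and if they are indistinguishable, decide on colloidal stability and ease of preparation.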